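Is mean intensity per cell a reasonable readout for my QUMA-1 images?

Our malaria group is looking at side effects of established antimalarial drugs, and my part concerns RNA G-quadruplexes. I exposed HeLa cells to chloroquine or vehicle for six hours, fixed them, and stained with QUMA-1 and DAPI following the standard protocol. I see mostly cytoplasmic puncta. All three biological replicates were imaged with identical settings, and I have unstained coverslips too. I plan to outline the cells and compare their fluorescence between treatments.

Your plan is reasonable. Whether this readout can be assigned to RNA depends on which cells are on the coverslip. In fixed Plasmodium falciparum, a large share of QUMA-1 staining seems to come from nuclear DNA, so whole-parasite brightness cannot be called RNA signal without DNase and RNase controls. You stained HeLa cells, which are human, and the dye's preference for RNA is established there. Your cytoplasmic puncta fit that behaviour, and using an antimalarial does not introduce the parasite's staining problem.

Go ahead and segment the cells with the same rules in both groups. Exclude saturated images, subtract the background measured in unstained cells, and calculate mean intensity for each cell. Average those values within each biological replicate, then compare chloroquine with vehicle using the replicates as your independent observations. Counting puncta would make a useful companion measurement.

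You can describe the outcome as relative RNA G-quadruplex staining in fixed cells. As with any fixed preparation, it does not tell you what proportion of the RNA was folded while the cells were alive.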